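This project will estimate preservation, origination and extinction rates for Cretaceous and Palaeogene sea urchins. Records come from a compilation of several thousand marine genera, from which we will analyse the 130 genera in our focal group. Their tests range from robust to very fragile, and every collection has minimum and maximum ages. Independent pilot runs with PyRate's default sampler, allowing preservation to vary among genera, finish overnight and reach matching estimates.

We will retain Gamma-distributed preservation heterogeneity (-mG) and use the default Metropolis-Hastings sampler. The option becomes a concern when thousands of taxa force a change to Gibbs sampling, because replicates can then appear stable while disagreeing greatly about preservation. Our 130 genera already converge under the default sampler, so that combination does not arise. Removing -mG would needlessly discard a sensible description of robust and fragile tests.

We will include occurrences from either side of the study interval and prepare ten age-randomised datasets, with a common age for all fossils in a collection. The preservation model will be selected using -PPmodeltest. If it varies through time, rates will shift at stage boundaries. We will add -mG and estimate the rate of the preservation prior with -pP 1.5 0.

Chains will run until all effective sample sizes exceed 200 after burn-in. Following routine inspection of traces and agreement among replicates, we will combine the posterior samples and report preservation and diversification rates directly from PyRate, with 95% credible intervals.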